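Dear student,

A malaria pathologist would naturally assume that two species probes, both passing their controls, count parasites equally well. Yet one can miss its targets, possibly because folded RNA keeps it out, and the other species then appears more dominant than it is.

Reptile parasitologists place similar trust in primers made for *Hepatozoon*. When certain related parasites share the blood, those primers copy the relatives instead, and *Hepatozoon* is undercounted. Both groups risk recording their assay's preferences as facts about the animal. That brings me to your plan.

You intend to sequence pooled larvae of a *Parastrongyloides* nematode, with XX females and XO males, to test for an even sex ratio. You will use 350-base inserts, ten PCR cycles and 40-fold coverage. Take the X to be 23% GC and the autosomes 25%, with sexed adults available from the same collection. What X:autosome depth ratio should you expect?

You too will compare two targets after a step that may prefer one, making the other seem scarcer. Your autosomes could be the favoured parasite, and your X the neglected one. An even sex ratio should give 0.75, but poor X recovery would lower that and suggest excess males.

In the related *Strongyloides ratti*, amplified libraries from XX larvae can give about 0.68, probably because the X is two points poorer in GC. That alone mimics 64% males. Results from other labs are mixed, and I can only suspect the effect in your worm.

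Please check with replicate libraries from gonad-free tissue of your adult females (their germline may carry extra autosome copies), matching the pool's input, polymerase, cycles, platform and filters. Call their ratio b. Expect an evenly mixed pool to give 0.75 × b, and calculate the male fraction from your measured ratio, R, as 2(1 − R/b).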